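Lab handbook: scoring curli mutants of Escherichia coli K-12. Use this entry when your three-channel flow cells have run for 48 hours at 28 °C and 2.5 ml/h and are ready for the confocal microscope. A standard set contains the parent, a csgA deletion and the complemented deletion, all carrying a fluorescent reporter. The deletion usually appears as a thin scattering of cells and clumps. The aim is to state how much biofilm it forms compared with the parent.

1. Do not score biofilm straight from growth flow. It is too gentle to clear settled cells reliably, and counting them can disguise a severe defect as a mild one.
2. Increase flow stepwise in a spare parent channel. Choose a rate and duration that clear drifting cells and leave biomass steady without tearing structures. Calibration is necessary because no general setting has been established.
3. Image marked fields first, since flushing may also remove fragile biofilm.
4. Flush every channel identically with complete medium at 28 °C, so that all strains face the same test. Log minutes and ml/h, because pump speeds do not transfer between tubing sizes.
5. Reimage those fields and divide the new biomass by the old. This shows what fraction held on.
6. Return to 2.5 ml/h and add SYTO 9 with propidium iodide, because SYTO 9 alone also stains dead cells. Note any filaments.
7. Confirm parent integrity, planktonic growth of the deletion and rescue by complementation, to exclude other explanations.
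8. Compare strains using retained, viable biomass. Call whatever washed away loosely associated cells.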